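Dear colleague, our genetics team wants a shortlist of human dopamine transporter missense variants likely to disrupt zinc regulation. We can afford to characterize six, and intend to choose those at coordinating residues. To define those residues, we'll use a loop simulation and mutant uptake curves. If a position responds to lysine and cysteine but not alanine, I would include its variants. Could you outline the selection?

Build the residue list from the zinc-bound cryo-EM structure, because a wrong contact will carry through to your six choices. Your rule would admit D206. In cultured cells, it tolerates alanine and loses severalfold in zinc potency with lysine or cysteine, yet it probably isn't a ligand. A stable simulated loop cannot rescue the assignment.

1. Results are not uniform between labs, so check each proposed position's distance to zinc yourself. Accept about 2–2.5 Å as support, even with a silent alanine. Expect D191, H193, H375 and E396 to surround the ion, with D206 roughly 15 Å off.
2. Use curves only from mutants with adequate surface expression and basal transport. Subtract nonspecific uptake, normalize to zero zinc and compare the high-affinity component with wild type and a known-ligand mutant.
3. Leave distant, alanine-tolerant positions unassigned. For closer candidates lacking data, try alanine first and look for weakened high-affinity inhibition.

Give variants at the four structural ligands first claim on your six slots, and award none on a lysine or cysteine shift alone.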